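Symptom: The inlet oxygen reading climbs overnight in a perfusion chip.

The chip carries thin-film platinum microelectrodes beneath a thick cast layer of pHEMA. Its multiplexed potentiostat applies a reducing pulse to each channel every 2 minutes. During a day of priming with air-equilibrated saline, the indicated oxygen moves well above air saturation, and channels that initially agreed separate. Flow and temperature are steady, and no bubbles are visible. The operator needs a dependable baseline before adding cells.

Likely cause: The electrodes are being read too often. Platinum under thick pHEMA can gain signal as pulses accumulate, by tens of percent daily at this pace. A pause that replenishes oxygen does not guarantee stability. The mechanism is unconfirmed.

Check: Using fresh electrodes, assign at least three to the present schedule and three to hourly readings. Perfuse protein-free saline at unchanging oxygen and temperature for a full run. Protein lowers sensitivity and could conceal the gain. For each channel, average the closing 5 seconds of every pulse and fit a line to magnitude versus time. Compute k = 100 × slope × interval / initial magnitude. Similar k values in both groups indicate that drift follows pulse count.

Remedy: Allow no more than E/k pulses per electrode per run, where E is the permitted percentage drift, and count those delivered during priming. If k is 0.1% and E is 3%, that allows 30, so hourly readings suit a one-day run. Use your own k, since it may differ between designs. Avoid applying one correction to all channels, because they drift unequally.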